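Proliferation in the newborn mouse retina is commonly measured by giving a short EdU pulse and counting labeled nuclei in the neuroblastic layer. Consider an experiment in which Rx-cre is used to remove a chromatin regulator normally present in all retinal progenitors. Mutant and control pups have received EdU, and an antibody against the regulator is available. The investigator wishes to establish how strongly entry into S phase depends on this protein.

Most beginners would cut from dorsal to ventral through the optic nerve head and average the EdU counts. With this driver, however, recombination can be complete nasally and patchy in other regions. Such sections include progenitors with a working gene, whose normal divisions make the defect seem mild.

The remedy begins at dissection. Mark each eye's orientation while it is in place, and note which side it came from. Establish where the regulator is absent by staining oriented wholemounts, without reference to EdU. This step is necessary because the nasal pattern has limited support and may differ between colonies.

Where the pattern holds, embed for nasotemporal sections passing near the nerve head. Compare nasal fields between genotypes at the same distance from the center, particularly because retinal development proceeds from center to periphery. Present temporal values separately.

Finally, detect EdU and the regulator together. A nucleus containing both belongs to a cell that escaped deletion. An EdU-positive nucleus lacking the regulator is evidence that DNA synthesis can proceed without it.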